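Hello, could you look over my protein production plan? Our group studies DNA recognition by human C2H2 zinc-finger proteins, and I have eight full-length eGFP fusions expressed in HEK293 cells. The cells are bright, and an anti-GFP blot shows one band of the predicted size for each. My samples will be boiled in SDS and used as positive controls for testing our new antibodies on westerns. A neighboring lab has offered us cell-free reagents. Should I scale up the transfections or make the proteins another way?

A western band appears when an antibody recognizes its epitope on denatured protein, so the signal depends on the right polypeptide being present. Your anti-GFP blot already supports that for all eight fusions.

Production would need more thought if these samples had to select DNA. In SELEX, zinc-finger proteins from human lysate often look excellent and yield no motif, and wheat germ extract is the better first choice. But you are boiling yours in SDS, so their binding activity has no bearing on the result. Go ahead and scale up the transfections.

Harvest each culture with protease inhibitors, measure total protein, and freeze small aliquots. Prepare untransfected and eGFP-only lysates in the same way. Run a short dilution series of each fusion beside those controls, and probe duplicate membranes with the new antibody and anti-GFP. Look for bands at the same position, remembering that eGFP adds about 27 kDa and that endogenous protein may appear lower down. Include the other seven fusions too, since related zinc-finger proteins can cross-react.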